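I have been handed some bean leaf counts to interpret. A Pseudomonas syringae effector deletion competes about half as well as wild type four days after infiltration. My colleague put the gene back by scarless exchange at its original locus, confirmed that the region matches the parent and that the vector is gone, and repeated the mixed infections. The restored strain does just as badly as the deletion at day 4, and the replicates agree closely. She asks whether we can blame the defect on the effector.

Counts like these come about when something other than the deleted gene is holding the strain back, or when the returned gene behaves differently from the original. The second possibility matters with plasmids, where rescue may appear only late in the population plateau, perhaps because dosage or expression is altered. Had she used one, I would want leaves from around day 14 before answering.

But her gene is back in its own place, with its normal copy number and regulation. If the deletion were the only difference, this strain would simply be wild type again, and should compete like it on any day. I can take day 4 at face value.

I will calculate log[(test/wild type in the leaf) ÷ (test/wild type in the inoculum)] and compare the restored strain with both the deletion and zero, giving confidence intervals. If that confirms the shared deficit, I will tell her we cannot attribute it to the effector. I would then check for a marker cost or a second mutation, and remake the deletion from fresh parental stock.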